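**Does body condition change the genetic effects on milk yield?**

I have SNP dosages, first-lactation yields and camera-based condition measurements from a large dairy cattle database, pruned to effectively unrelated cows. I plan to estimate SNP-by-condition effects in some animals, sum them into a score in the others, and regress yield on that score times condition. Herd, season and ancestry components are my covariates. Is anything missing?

**Best answer**

Your product should use each cow's polygenic score for condition, with her measured condition kept as a main effect.

Condition is heritable, and heavy milking could plausibly alter how genes affect it. If so, condition includes a piece g×yield, with g a genetic value. Your scan will load on the variants behind g, and score times condition will include about g²×yield. You would be predicting yield from yield. The coefficient itself is biased, so it would replicate in new herds and survive robust standard errors. An additive score for condition lacks that piece.

1. Divide the cows 80:20 into discovery and target sets, and standardize yield Y and condition E.
2. For each dosage Gⱼ in discovery, fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates.
3. In those same cows, fit E ~ dⱼGⱼ + covariates.
4. In the target cows, calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ. If S_E barely predicts condition, this approach won't suit your data.
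5. Fit **Y ~ S_add + E + S_int + S_int×S_E + covariates** and test the product.
6. Repeat steps 2–5 with condition as the outcome and yield as the exposure.
7. Adjust for both directions and any other trait pairs you try.

If only one direction is significant, it is supported, as long as the other had decent power. If both are, each trait may modify the other's genetic effects. A hit that appears only with measured condition remains unsettled, since it could be an artifact or something real that the score misses. None of these outcomes tells you what changing a cow's condition would cause.

Expect less power, because S_E captures only part of condition. The evidence for this approach is mostly simulated, so check both directions on your cattle genotypes, using artificial null and one-way interactions with and without condition-dependent noise.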